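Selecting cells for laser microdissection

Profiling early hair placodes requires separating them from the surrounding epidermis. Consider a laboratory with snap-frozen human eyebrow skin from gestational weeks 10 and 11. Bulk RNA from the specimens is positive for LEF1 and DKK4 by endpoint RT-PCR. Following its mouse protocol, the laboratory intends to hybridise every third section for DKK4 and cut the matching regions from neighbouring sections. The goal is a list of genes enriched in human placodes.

Guide the dissection with EDAR, FGF20 or SHH. In uncultured human fetal skin, a DKK4 guide slide should be expected to show only background, even over placodes expressing other WNT targets. Relying on it would lead to good specimens being discarded as too young or degraded. The PCR product offers no assurance, because a handful of transcripts can generate a band.

Stain the guide sections, match each positive focus to its neighbouring section, and collect placode and intervening epidermis separately. Do not reject the resulting libraries for lacking DKK4.

The evidence for this species difference is limited, so check it on a spare slide. For a probe control, maintain fresh human fetal skin on filters at 37°C for about 20 hours in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Expect clear staining, with weak signal in a vehicle-treated piece. If that control works, record unstained native placodes as below detection. If it fails, troubleshoot the probe and stimulation. Keep all cultured pieces out of the profiling, since their expression has changed.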